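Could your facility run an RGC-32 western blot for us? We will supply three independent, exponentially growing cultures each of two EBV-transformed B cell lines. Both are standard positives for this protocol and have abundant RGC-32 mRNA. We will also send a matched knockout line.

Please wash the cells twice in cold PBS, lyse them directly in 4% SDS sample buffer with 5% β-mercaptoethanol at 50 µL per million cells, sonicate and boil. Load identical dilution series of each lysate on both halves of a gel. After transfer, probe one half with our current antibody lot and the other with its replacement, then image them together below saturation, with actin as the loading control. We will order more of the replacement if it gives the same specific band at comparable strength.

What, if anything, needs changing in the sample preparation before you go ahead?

Abundant RGC-32 mRNA would not by itself convince me that there is protein to detect, since a transcript can be plentiful and poorly translated. Here, though, both lines are established positives with this protocol, and you are supplying them in exponential growth. I have no good reason to expect blank lanes, and the matched knockout will show which band is specific.

I next consider whether the protein could be lost during preparation. Two cold PBS washes remove serum and should leave an intracellular protein in place. Direct lysis in 4% SDS extracts both nuclear and cytoplasmic material and rapidly denatures proteases, with no mild extraction step that might leave the target in a discarded pellet. Boiling can aggregate proteins with many membrane spans, but RGC-32 is small and has none, so that does not concern me.

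The proportions also look right. One million cells in 50 µL puts 200,000 cells in a 10 µL load, a sensible amount for B cell lines. Their DNA will make the lysate viscous, which the sonication deals with. The reducing agent and detergent would interfere with common protein assays, but you are loading by cell number and comparing each lysate with itself, so no assay is needed.

That leaves whether the preparation could favour one antibody lot. Both will see the same reduced, denatured material, run on one gel and transferred together. If the replacement recognises that material less well, that is exactly what you want to learn before ordering. The dilution series and unsaturated imaging allow a fair comparison of strength, while actin runs well clear of RGC-32 and will reveal any substantial loading difference between the halves. Three independent cultures of each line should keep one odd lysate from deciding the result.

I am confident that nothing in the sample preparation needs changing. Send the cultures and both antibody lots, and we will run it as you have described.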